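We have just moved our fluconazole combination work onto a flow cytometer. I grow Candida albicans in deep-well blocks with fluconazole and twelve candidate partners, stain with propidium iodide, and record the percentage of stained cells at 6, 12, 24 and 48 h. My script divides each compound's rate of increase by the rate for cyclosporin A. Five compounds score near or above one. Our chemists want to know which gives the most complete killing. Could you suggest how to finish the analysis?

Run the cultures to 72 h and base the order on colony counts at that time. A cytometer can report almost every cell stained while a small living fraction starts to multiply. Your reference has the same weakness: fluconazole with cyclosporin A can kill quickly yet allow regrowth by the third day. A score near one could belong to either a lasting partner or a temporary one.

Here is how I would do it.

1. Retest all twelve, since a slow starter may finish well. Set up replicates at about 10⁵ CFU/ml, with enough volume for repeated sampling. Include no-drug and single-drug wells, and consider fluconazole with brefeldin A as your durable benchmark.
2. In parallel, read the fluconazole MIC on days one and three. An increase beyond twofold shows tolerance. A strain lacking it may be uninformative here.
3. Withdraw samples at 0, 24, 48 and 72 h, however dead a well appears. Wash them and resuspend in the original volume.
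4. Spread serial dilutions and 100 µl of undiluted suspension on drug-free agar. This captures heavy regrowth and detects down to 10 CFU/ml.
5. Have the script sort on starting log₁₀ CFU minus 72 h log₁₀ CFU, flagging three or more as fungicidal. It should also list 24 h killing and the log rise from each minimum to 72 h, with replicate variation.
6. Give undetectable cultures equal rank. Plate more volume or reduce partner doses to resolve them, and extend the run if curves look likely to cross.
7. Verify the leaders across a dose matrix held for 72 h, spotting 2 µl from each resuspended well onto drug-free agar for 24–48 h.

Support for the regrowth pattern is slim, so see whether your own cyclosporin wells show it. Tell the chemists that empty plates prove neither sterility nor efficacy in animals.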